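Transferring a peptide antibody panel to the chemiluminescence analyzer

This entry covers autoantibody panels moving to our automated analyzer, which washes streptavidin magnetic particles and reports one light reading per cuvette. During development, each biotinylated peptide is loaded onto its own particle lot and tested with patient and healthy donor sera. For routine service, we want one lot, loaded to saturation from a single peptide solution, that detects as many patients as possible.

Most people would first load every peptide that detected a patient and expect the light outputs to add. However, peptides sharing a surface typically yield less signal than the serum's best peptide alone. Among N equimolar peptides, a neighbor is identical about 1/N of the time, so antibodies probably bind by one arm more often and are lost in washing. An excess of antigen does not rule this out.

1. Grade peptides by signal height and frequency of recognition, discounting borderline results. This matters most, because strong peptides generally withstand sharing while moderate ones can lose substantial sensitivity.
2. Load a trial lot with strong peptides only, each at the saturating total divided by N. Draw on several proteins where possible to broaden coverage.
3. Assay the trial and single-peptide lots with identical sera, conjugate and substrate, so that differences reflect the coating. Include low-level and single-peptide reactors, which are most easily lost.
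4. Subtract each serum's signal on peptide-free particles, and establish the trial lot's cutoff from negative donors. A blended coating may need a higher threshold.
5. Compute retention = blended signal/highest single-peptide signal. Flag sera whose best signal is less than the new cutoff/typical retention, as they may turn negative. Estimate retention separately for low-level sera, which may behave differently.
6. Accept a moderate peptide only when it brings a net increase in detected patients at matched specificity, because it takes surface away from the strong ones.
7. Validate on sera not used for selection, against both the full set of individual lots and the best one. The selection sera will flatter the blend.

The evidence comes from plate assays and varies among laboratories for small blends, so make this comparison even for a pair. If losses are unacceptable, seek stronger epitopes or keep each peptide on its own particles, where this penalty should not arise.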